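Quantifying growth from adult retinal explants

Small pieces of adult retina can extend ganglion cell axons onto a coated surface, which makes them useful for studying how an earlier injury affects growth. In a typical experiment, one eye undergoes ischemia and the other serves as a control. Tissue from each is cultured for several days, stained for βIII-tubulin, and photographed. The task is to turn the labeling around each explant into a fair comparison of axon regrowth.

Although βIII-tubulin is commonly treated as a neuronal marker, some Müller cells and astrocytes express it too. These cells move out of explants, and prior ischemia increases their movement. Total labeled area can thus increase without a single extra axon. The remedy is to identify glia with GFAP and count only the axons that lack it.

Prepare explants of equal size, label tubulin, GFAP, and nuclei together, and image each circumference completely. An axon must be fine, continuous, tubulin-positive, and GFAP-negative. Appearance alone is insufficient: star-shaped glia with perinuclear tubulin are easy to recognize, but elongated glial processes often emerge with no visible nucleus. Axons frequently use those processes as tracks, so examine overlaps by confocal sectioning. Deleting all pixels containing GFAP would undercount true growth.

Have an observer who is blind to condition count axons where they intersect a line 200 µm from the tissue edge. The GFAP requirement still applies at this line, as distance does not reliably leave glia behind. To allow for variable growth, average approximately five to eight attached explants for each retina before comparing eyes within animals. Express glial migration separately as outlying GFAP-positive area divided by explant area, and record how many cells carry both markers.

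An older area result can be audited by assigning its signal to axons, glia, or an unresolved category. Ask whether the axonal difference remains both with and without unresolved signal, and whether intersection counts point the same way. If GFAP staining cannot be added, counts of clearly traceable fibers are provisional, and the finding should read "increased βIII-tubulin-positive area that may reflect axons, glia, or both."

Evidence on the size of this bias is sparse, and it may be smaller after other injuries. Check your own co-stained images, retaining area only when glia contribute negligibly in all groups. Ischemia may also enhance real axon growth, but explants alone cannot establish regeneration in vivo.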